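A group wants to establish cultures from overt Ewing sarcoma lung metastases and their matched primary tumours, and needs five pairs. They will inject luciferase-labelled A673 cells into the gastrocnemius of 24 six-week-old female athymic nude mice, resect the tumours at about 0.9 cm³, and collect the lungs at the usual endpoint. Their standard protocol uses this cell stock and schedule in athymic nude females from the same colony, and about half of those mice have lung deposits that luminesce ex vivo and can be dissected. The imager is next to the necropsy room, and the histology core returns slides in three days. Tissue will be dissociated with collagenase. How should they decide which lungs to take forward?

With 24 mice and about half expected to have dissectable lung deposits, the group can anticipate roughly twelve candidates for five pairs. Poor spread to the lungs would be a reasonable worry in nude mice, which retain natural killer cells. Here, though, the estimate comes from the same cell stock, schedule, sex and colony, so I see no reason to discount it or change the host.

The selection method has to find tumour while leaving it alive. Histology would give the firmest identification, but fixed tissue cannot be cultured, and holding the remainder for three days would cost viability. Imaging the living mouse can miss deposits or pick up light from elsewhere. Imaging the excised lungs largely avoids both problems, and with the instrument next door it should add only minutes.

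Could the light mislead them? Firefly luciferase needs ATP, so a focal signal points to living tumour cells. A faint, diffuse glow could come from scattered cells that fall short of overt metastasis, but requiring a visible nodule at the bright spot deals with that. The same requirement keeps them from culturing a pale patch of inflammation merely because it looks like tumour.

Collagenase will release mouse cells too, although trimming the nodules limits that, and A673 should grow vigorously. Some cultures may fail, but twelve candidates leave reasonable room. The pairing does depend on timing, since the primaries come out before anyone knows which mice will qualify.

They should image the lungs with luciferin immediately at necropsy and take forward every lung with a luminescent, dissectable deposit, dissociating it that day. As precautions, they should culture or viably freeze every primary at resection, and fix a sliver of each chosen deposit for later confirmation, without waiting for the slides. I am confident in that selection rule, and think it likely, though not certain, that this cohort will deliver five pairs.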